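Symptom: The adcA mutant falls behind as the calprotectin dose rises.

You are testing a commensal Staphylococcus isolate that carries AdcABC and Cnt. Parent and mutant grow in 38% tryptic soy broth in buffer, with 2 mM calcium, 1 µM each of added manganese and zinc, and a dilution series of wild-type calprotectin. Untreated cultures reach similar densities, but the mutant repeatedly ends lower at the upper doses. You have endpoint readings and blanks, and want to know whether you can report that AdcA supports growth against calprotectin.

Likely cause: This isolate needs AdcA for full growth at those doses.

What to rule out: A gap like this can mislead when it comes from the zinc-only calprotectin variant. That protein leaves manganese and ferrous iron available, which appears to hinder zinc uptake through the metallophore and push cells onto AdcA. A large manganese supplement might do the same. Your plates contain wild-type protein, with both sites intact, and only a modest manganese addition. That concern does not apply, so use the ordinary analysis.

Procedure:

1. Subtract the matching cell-free blank from every optical density, using the same time point for both strains.
2. Confirm that the series runs from no inhibition of the parent to strong inhibition. Flag doses where the parent is barely above the blank, because ratios become unstable there.
3. For each strain and dose, calculate R = (optical density with protein)/(optical density without). Use that strain's own untreated wells from the same plate.
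4. Calculate the defect as 1 − R(mutant)/R(parent). Zero means that the strains are equally sensitive, while a value approaching one means that the mutant retains very little growth relative to the parent.
5. Repeat the calculation for each independent culture, and give the mean and its uncertainty. Keep the doses separate, since the importer may matter at only some of them.
6. As with any deletion, confirm that restoring the gene restores growth before attributing the phenotype to it.
7. Report the defect together with the strain, protein form, dose, medium and added metals.

Resolution: If the defect exceeds replicate variation and is reversed by complementation, state that AdcA supports this isolate's growth against calprotectin under these conditions. Carrying Cnt does not guarantee that a strain can fully compensate for losing AdcA. You do not need site variants or metal titrations to justify this conclusion.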